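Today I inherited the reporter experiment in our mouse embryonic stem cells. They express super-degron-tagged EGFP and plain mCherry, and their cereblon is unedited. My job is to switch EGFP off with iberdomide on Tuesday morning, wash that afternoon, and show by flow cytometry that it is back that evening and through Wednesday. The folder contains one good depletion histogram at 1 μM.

Copying that dose is tempting, since mouse cereblon recruits substrates poorly. But after 0.1–1 μM, I'd expect a rise at 3 h and another drop by 6 h, even if I washed twice. I'll use 10 nM for 6 h, which costs very little speed and should give about 70% of baseline within 3 h of washout, lasting into Wednesday. I'll measure (EGFP − background)/mCherry against washed vehicle before dosing and at 0, 3, 6 and 24 h after washout. If the later values sag, I'll lower the concentration further.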